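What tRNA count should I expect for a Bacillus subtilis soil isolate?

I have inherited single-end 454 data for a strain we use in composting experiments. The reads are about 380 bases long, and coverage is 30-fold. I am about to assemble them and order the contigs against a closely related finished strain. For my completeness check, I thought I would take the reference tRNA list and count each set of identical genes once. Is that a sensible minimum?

That minimum could reject a good draft. Repeats longer than your reads often vanish whole, leaving no representative copy. Instead, take the reference total and subtract every tRNA in an rRNA operon or a repetitive tandem array about a read long or longer. A few will survive, so treat the result as approximate.

Such drafts of E. coli K-12 retain only about half their tRNAs. Your fraction may differ, so check the subtracted loci against your contig breaks and trusted drafts processed identically. Extra coverage will not recover them, because the reads still cannot span the repeats.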